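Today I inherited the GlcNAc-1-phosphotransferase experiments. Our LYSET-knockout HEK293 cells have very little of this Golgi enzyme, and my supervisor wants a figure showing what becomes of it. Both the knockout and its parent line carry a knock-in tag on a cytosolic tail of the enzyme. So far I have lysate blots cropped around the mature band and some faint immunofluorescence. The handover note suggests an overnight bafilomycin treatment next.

Suppose I follow that suggestion and the Golgi lights up. I would still not know the normal destination, since prolonged bafilomycin appears able to keep escaping enzyme from leaving. The figure should rest on lysosomes obtained without it.

I'll load both lines with magnetite-dextran for a day, chase for another, break the cells without detergent and recover lysosomes magnetically from the postnuclear supernatant. GM130 and calnexin will reveal contamination.

The crucial choice is to run everything twice, once untreated and once with E64d, leupeptin and pepstatin A throughout the last 24 hours. LYSET loss depletes lysosomal hydrolases, but those remaining could still chew the enzyme down below wild-type levels.

I must also stop the cropping. Tagged membrane stubs might run around 15–20 kDa even where staining shows nothing, so I'll expose that region generously. Precursor, mature enzyme and fragments each get divided by LAMP1.

Some mature enzyme in parental lysosomes is expected. I'm looking for a knockout increase with fragments, or one uncovered by the inhibitors. Finding neither would not prove the enzyme goes elsewhere.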